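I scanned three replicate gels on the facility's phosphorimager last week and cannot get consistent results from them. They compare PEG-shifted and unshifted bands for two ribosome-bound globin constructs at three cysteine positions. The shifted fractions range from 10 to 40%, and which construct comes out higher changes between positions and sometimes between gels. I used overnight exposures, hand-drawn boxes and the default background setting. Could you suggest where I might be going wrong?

My best bet is the boxes and background subtraction, which you can fix using the scans you already have. PEG-shifted bands are broad and faint, so small background errors add up over their larger area. However, a ranking that changes between cysteine positions could be real. Only reversals at the same position between gels indicate a problem.

Open the original files and first check the strongest bands for saturated pixels. Overnight exposure is usually fine, but a clipped unshifted band inflates the shifted fraction. If you find any, expose the dried gels to a freshly erased screen for two to four hours.

Next, draw equal-width profiles down each lane and integrate the peaks using one baseline rule throughout. Avoid background taken from the box edges, which subtracts real signal when they cross a smear. Calculate shifted divided by shifted plus unshifted within each lane, and use a no-PEG lane, if you have one, to spot anything underlying the shifted band. Do this twice with the sample names hidden. If your two analyses agree within two or three percentage points but the gels still disagree, the variation is in the samples.

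In that case, look first for leftover peptidyl-tRNA, which adds roughly 20 kDa and can overlap the PEGylated chain. Treating with RNase A after quenching removes it. If this is reticulocyte lysate, its abundant globin can also distort your unshifted band, so pellet the ribosomes through sucrose. If whole replicates run high or low, suspect variable labelling from DTT carryover or hydrolysed maleimide. Use freshly dissolved reagent, time the quench, and process both constructs side by side with a denatured control.

Finally, plot the difference between constructs within each gel, position by position. If it still straddles zero, the constructs may simply be too similar to distinguish with three replicates. Running one sample in triplicate will show how much scatter comes from the gel alone, and whether more independent translations are worthwhile. If you're after compaction in the tunnel, compare where labelling falls to half of each construct's own plateau, since even exposed cysteines can label to different levels in different constructs. That may take more positions, spanning about 20 to 45 residues from the P site.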